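A hurried reader of a DNA footprinting gel takes every band in the guanine lane for an exposed guanine. If the DNA contains the thymine substitute aminoallyl-dU, that is a mistake. This residue is also cleaved, by an unknown mechanism, so protected regions can look unprotected.

A peptide mass spectrum invites a similar error. Trialkylamine bases used during preparation can contain aldehydes, which join onto peptides and give heavier peaks that seem to be separate components. Each time, an overlooked reaction adds forms that the analyst then misidentifies.

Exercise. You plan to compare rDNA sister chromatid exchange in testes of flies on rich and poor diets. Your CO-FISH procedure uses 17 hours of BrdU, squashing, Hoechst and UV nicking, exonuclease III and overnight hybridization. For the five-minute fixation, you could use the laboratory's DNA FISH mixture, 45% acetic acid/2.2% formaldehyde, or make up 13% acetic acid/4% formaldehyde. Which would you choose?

Solution. Fixation offers an opening for just such an overlooked reaction. Concentrated acid probably breaks both strands, so exonuclease removes DNA that should have stayed. The newly uncovered probe sites are your surplus bands or peaks. Appearing on the wrong sister, they could fake or conceal exchanges and distort the dietary comparison.

Footprinting bands can be sorted out from the known sequence, but false spots cannot, so prevent them. Choose the 13% mixture for 4–5 minutes, because the 45% mixture can give signal without BrdU even in that time. Verify your choice by processing unlabeled testes identically, which should leave them essentially dark.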